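A plankton ecologist would naturally assume that the waters sampled by merchant ships warm along with their region. Yet the sampled spots can show cooling while the region warms, possibly because routes creep towards colder water over the decades.

I found an echo in DNA replication. An origin's strength is judged from new DNA at one nearby site. Deleting the intervening stretch moves that site up the signal's peak, flattering the origin. Both measurements can confuse a move along a slope with a change in the thing studied.

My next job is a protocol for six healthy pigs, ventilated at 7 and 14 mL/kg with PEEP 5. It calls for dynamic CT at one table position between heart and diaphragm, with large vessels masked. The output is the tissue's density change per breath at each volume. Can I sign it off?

I have a move along a slope as well. The plane is my test site, and the lung's caudal travel is my drifting route. The analogies can't tell me which way the slope runs, but in pigs density here can rise about 3 HU/mm towards the hila. Inspiration would feed denser lung into the plane and shrink the apparent fall. Bigger breaths probably move it farther, so I could also understate the difference between volumes.

I can't relocate my site as a geneticist would, so I'll estimate the bias. Reports from other labs conflict, which makes my own gradient essential. Before signing, I'll add three simultaneous adjacent slices during ventilation, giving the cranial rise g at inspiration. Registered volume scans will give caudal displacement d for each tidal volume. I'll calculate observed change − g × d and test this unvalidated estimate against tracked tissue. If g is positive, the raw falls get labelled conservative.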